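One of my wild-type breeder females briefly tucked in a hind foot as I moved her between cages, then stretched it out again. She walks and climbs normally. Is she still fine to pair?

Yes, she is fine to pair. Normal mice often pull in a foot for a moment when lifted, as they balance or reach for something to grip. Abnormal clasping is sustained and repeatable, with one or both hindlimbs drawn toward the belly for much of the time the mouse is suspended. A single tuck followed by full extension, in a mouse that walks and climbs well, needs no testing or delay.

You can set her up as usual:

1. Give her the ordinary check as you move her, looking for good body condition, a smooth coat and healthy feet. Confirm her ID against the cage card.

2. Pair her once she is at least six to eight weeks old, ideally with a proven male. Put her into his cage in the afternoon, since mating usually happens overnight.

3. Provide nesting material and a shelter, and use a tunnel or cupped hands for transfers, which keeps breeders calmer than lifting by the tail.

4. If you need timed pregnancies, check for a plug early each morning. Otherwise, note her weight at pairing and look for a clear gain about two weeks later. Gestation takes roughly 19 to 21 days.

5. Decide before the birth whether to leave the male in, because she can conceive again within a day of delivering.

I would only reconsider if she starts holding the same foot up in the cage, limping or clasping on most lifts. In that case, look first for a torn nail, swelling or bedding fibers around a toe, and ask the veterinary staff to see her. As she is now, your routine cage checks are enough, and she can go in with the male today.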